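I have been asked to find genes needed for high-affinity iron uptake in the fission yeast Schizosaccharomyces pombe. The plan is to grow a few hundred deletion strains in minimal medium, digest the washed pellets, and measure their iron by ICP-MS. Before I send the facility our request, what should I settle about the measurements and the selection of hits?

I should request molybdenum and copper along with iron, and pilot molybdenum before selecting on it. In laboratory budding yeast harvested post-diauxically from nutrient-sufficient synthetic medium, uptake mutants can accumulate Mo while their iron looks normal, so an iron ranking can miss them. Whether fission yeast does this is an open question.

My pilot needs known uptake mutants, such as fio1Δ and fip1Δ, a copper-import mutant, and iron-limited wild type. I will compare them with respiring, well-supplied wild type, using our own harvest and washes and enough molybdate to quantify. Their Fe or Cu may well fall here.

For the screen, I will grow four cultures per strain, normalize for biomass and plate, and test against the collection median at a false discovery rate of 0.05. Hits need chelator sensitivity, iron-starvation gene induction, metal rescue and respiration assessed together, since mitochondrial defects can mislead me.

If Mo rises in the pilot, I will select on high Mo, low Fe or low Cu. Otherwise, I will use low Fe or Cu and the confirmation tests.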